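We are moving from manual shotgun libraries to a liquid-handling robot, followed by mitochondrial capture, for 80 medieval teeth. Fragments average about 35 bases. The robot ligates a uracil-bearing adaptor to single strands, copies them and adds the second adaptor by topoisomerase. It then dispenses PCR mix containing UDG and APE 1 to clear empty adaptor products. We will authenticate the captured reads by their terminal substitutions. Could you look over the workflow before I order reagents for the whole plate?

Change the adaptor order and take both enzymes off the deck. Automation leaves the chemistry unchanged, and capture cannot recover molecules lost before amplification.

UDG attacks deaminated cytosines in your tooth DNA along with the adaptor's uracil. Copying first looks protective, but topoisomerase joins the second adaptor to the original strand, and the copy is completed only by fill-in, after digestion. You can lose nearly all the 3′ C-to-T signal while the 5′ signal survives, an asymmetry that remains unexplained. Checks on yield, insert size and mapping rate will not flag it.

Set up the run as follows.

1. Order a short, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, replacing the uracil near its 5′ end. Specify HPLC purification, since unphosphorylated contaminants probably feed dimer formation.
2. Have the robot ligate it, copy with a uracil-tolerant polymerase such as Taq, attach the second adaptor and purify.
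3. Dispense PCR mix without UDG or APE 1. The dSpacer reportedly suppresses dimers without APE 1, but include blank wells to confirm that.
4. Hold at 72°C for five minutes to fill the nick before any denaturation, then amplify with a uracil-tolerant polymerase.
5. Give one pilot column to an input dilution series. At very low input dSpacer controls dimers less well than digestion, and your inserts are too short for a size cut to rescue them.
6. Sequence the pilot shallowly before capture and plot each end separately. Look for C-to-T rising at both ends. A 3′ G-to-A rise is expected only with double-stranded preparations.

If any earlier digested library shows only 5′ damage, remake it from the same extract without UDG before rejecting the tooth. The evidence for this loss is narrow, so treated and untreated aliquots in neighbouring wells would be a useful check on your platform.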